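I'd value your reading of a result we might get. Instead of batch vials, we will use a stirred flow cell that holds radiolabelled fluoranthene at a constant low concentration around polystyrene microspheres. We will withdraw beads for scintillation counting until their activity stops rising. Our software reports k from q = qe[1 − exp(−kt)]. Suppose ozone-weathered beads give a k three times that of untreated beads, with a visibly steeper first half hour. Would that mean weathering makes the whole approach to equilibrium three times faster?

That result would not establish it, and the weathered beads could even have the slower late phase. Your flow cell prevents depletion, but the software still forces one exponential through zero. A quick initial rise then gets blended with the slow approach, raising k often about twofold and sometimes tenfold above the slow-phase value. Unequal blending can overturn a threefold difference.

I would analyse each bead type as follows.

1. Convert counts to uptake q, and confirm that sorption is linear at your concentration.
2. Exclude (0,0) and fit q = qe − (qe − q0)exp(−kt), letting the intercept q0 and plateau qe vary. A sizeable q0 with a lower k signals blending.
3. Even if q0 is slight, fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0, where r0 is the initial rate and τ the relaxation time.
4. Examine early and late residuals and restart from different guesses, giving a range where the models are indistinguishable.

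If k drops markedly, describe weathering's effect on each phase separately. Accept a faster slow phase only if both refits find one.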